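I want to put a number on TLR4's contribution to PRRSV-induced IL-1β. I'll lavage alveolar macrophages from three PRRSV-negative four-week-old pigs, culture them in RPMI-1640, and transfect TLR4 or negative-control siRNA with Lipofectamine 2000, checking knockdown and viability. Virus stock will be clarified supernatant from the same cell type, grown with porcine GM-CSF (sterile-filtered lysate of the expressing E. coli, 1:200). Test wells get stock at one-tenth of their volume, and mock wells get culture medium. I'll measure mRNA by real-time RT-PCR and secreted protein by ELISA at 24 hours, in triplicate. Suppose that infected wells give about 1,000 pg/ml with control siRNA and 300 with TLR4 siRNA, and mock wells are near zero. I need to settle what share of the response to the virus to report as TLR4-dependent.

The GM-CSF is crude E. coli lysate, so it contains LPS, the classic TLR4 agonist, which passes through a sterilising filter. Clarification leaves it in the virus stock. Test wells therefore receive lysate at 1:2,000, while mock wells receive none. If the lysate holds roughly 10 µg/ml LPS or more, that means at least 5 ng/ml, enough to stimulate alveolar macrophages.

LPS induces pro-IL-1β, and the virus could supply the inflammasome signal that releases it. TLR4 knockdown could then cut secretion from 1,000 to 300 pg/ml even if PRRSV never engaged TLR4. Knockdown checks, viability and replication cannot distinguish these explanations.

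I can report a 70% reduction in the response to this inoculum, but cannot assign any share to the virus. I'll regrow the stock with endotoxin-free GM-CSF or none, test it for endotoxin, and use identically prepared uninfected supernatant as mock under both siRNAs. Subtracting a lysate-containing mock alone would miss synergy between LPS and virus, so the number must come from clean stock.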